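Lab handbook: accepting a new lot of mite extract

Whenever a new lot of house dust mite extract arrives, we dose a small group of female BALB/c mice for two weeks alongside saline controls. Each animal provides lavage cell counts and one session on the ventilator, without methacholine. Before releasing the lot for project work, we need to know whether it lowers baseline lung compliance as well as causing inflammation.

A quick oscillometry result could make you reject a good lot. Compliance may appear just 3% lower, or 6% on partial loops, when a full-range loop from degassed lungs would show a loss of about 35%.

1. **Book the ventilator for one to three days after dosing ends.** The deficit roughly halves by day ten.
2. **Take any routine readings first.** Degassing is terminal.
3. **Give the deeply anesthetized mouse pure oxygen for about five minutes, then seal the airway for about five.** Absorbing the gas equalizes starting air volumes, which probably explains the better sensitivity. High pressure alone is insufficient.
4. **Ramp slowly to 40 cmH₂O, then down to −10 cmH₂O.** This covers the whole volume range.
5. **Check for leaks and leftover gas.** Either distorts the volumes.
6. **Fit C = ΔV/ΔP on deflation, around 3–7 cmH₂O.** Using one linear window keeps animals comparable.
7. **Judge the lot on this C, and record the maneuver.** Flat results from smaller maneuvers cannot rule out a deficit.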